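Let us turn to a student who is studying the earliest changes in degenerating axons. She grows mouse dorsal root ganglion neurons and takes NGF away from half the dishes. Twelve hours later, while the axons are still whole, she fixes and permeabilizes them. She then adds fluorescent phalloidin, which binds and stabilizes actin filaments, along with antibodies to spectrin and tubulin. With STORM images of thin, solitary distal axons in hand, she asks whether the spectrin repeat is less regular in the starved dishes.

You might pause at the words "stabilizes actin," and there is a reason to. Give living sensory neurons the stabilizer jasplakinolide at 10 µM, and most of the spectrin lattice stays orderly while some lengths of axon lose their spectrin. Under those conditions you must ask two questions: how much of the axon is covered, and how regular is what remains?

Now look at when she added her phalloidin. The cells were already fixed, and their spectrin was already locked in position. Here the compound is simply a stain. The only treatment her living neurons experienced was half a day without NGF, and that scrambles spectrin while leaving the axon covered.

So she goes ahead in the standard way. She makes a profile with 10 nm bins, cuts it into consecutive 1,900 nm pieces, and averages their autocorrelations for each axon. She subtracts the dip near 95 nm from the peak near 190 nm. A smaller value in the starved dishes means just what she thinks it means, which is a less regular repeat.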